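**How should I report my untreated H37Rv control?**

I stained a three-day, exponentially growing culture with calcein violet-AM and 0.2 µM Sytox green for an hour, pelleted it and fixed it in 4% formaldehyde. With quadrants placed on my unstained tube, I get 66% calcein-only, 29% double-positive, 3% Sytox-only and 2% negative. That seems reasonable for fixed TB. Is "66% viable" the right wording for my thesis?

**Best answer:** Regate before you write that down. H37Rv at this stage should be around 90–95% calcein-only and 0–5% Sytox-only, even after fixation. Neither the envelope nor the formaldehyde should cost you a quarter of your cells. In fact, 95% of your events contain calcein, so loading and retention were fine.

Most of your double-positives are probably live cells with background Sytox, which an unstained tube cannot show you. Replace the quadrants with polygons:

1. Keep over 95% of unstained events in the double-negative gate, and retain that calcein threshold.
2. On your dual-stained control, widen the live gate along the Sytox axis until it holds the complete live cluster. This is the step that should change your answer.
3. Fit the dead gate to dual-stained, heat-killed cells, leaving the remaining upper region as double-positive.
4. Check single stains for spillover, and confirm that mixtures with 0, 25, 50, 75 and 100% killed cells read accordingly.

If many double-positives remain, recheck which flask you sampled. Your percentages would be ordinary for a culture about ten days old.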